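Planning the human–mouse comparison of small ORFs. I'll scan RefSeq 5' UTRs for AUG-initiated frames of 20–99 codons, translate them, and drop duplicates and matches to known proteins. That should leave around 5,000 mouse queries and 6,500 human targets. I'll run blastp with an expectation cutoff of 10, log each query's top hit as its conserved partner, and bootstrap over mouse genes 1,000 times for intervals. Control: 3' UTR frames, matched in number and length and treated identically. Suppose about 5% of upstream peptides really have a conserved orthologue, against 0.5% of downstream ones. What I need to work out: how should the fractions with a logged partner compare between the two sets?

A query gets a logged partner whenever it has any hit passing the cutoff, so the fraction counts true orthologues plus chance matches. How common will the chance matches be? An expectation cutoff of 10 admits scores that an unrelated query would reach about ten times per search of this database. Under a rough Poisson model, the probability of at least one such hit is 1 − exp(−10), effectively 100%. The small database offers no protection, because the E-value already accounts for its size.

BLAST statistics are approximate for peptides this short, and some queries will return fewer hits than expected. Even so, an average of only two or three chance hits would give roughly 86–95% of queries a partner. Taking the top hit merely selects the best of those accidents.

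The real signal has almost no room to show. If 95% of queries without an orthologue find a chance match, the upstream fraction is 0.05 + 0.95 × 0.95, or about 95.3%, and the downstream fraction is 0.005 + 0.995 × 0.95, or about 95.0%. Composition differences between the GC-rich 5' and more AU-rich 3' UTRs could easily outweigh that gap. The matched control saturates too, so subtracting it won't recover the signal, and bootstrapping will only put tight intervals around the chance hit rate.

To measure conservation, I should require that partners come from orthologous genes and use a much stricter cutoff. At E ≤ 0.0001, I'd expect roughly 0.5 chance hits across 5,000 queries, against 250 true upstream and 25 true downstream pairs, although some short, diverged orthologues would be missed. Shuffled queries can check that background.

**As planned, both fractions will be close to 100% and nearly indistinguishable, hiding the true tenfold difference.**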